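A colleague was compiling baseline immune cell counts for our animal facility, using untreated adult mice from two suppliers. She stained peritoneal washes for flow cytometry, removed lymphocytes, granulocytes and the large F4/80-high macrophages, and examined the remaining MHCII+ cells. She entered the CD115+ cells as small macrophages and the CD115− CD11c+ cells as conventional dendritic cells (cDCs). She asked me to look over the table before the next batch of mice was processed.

The table probably overstates macrophages and understates cDCs by the same number of cells. Her CD115+ gate includes CD11c+ cells, and that subset is mixed. It depends only partly on CCR2, which monocytes need, and it shrinks without Flt3L, which cDCs need. CD64 will not separate it, and CD206 does so incompletely. Intracellular RELMα identifies the monocyte-derived portion, so I recommended the following for the next batch.

1. Keep cells cold to preserve CD115. Stain for viability, CD45, lineage (CD3, CD19, Ly6G, Siglec-F), Ly6C, CD11b, F4/80, MHCII, CD11c and CD115.
2. Fix, permeabilize and stain for RELMα, setting its threshold with an identically processed fluorescence-minus-one control.
3. Gate live CD45+ lineage-negative singlets. Set aside F4/80-high macrophages and Ly6C+ MHCII− monocytes, then plot CD115 against CD11c for F4/80-low MHCII+ cells.
4. Count CD115− CD11c+ cells as cDCs, including the CD11b− ones. Count CD115+ CD11c− cells as macrophages regardless of RELMα. Report double negatives separately.
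5. Make the essential correction. With D double-positive cells and a RELMα+ fraction p, add pD to macrophages and (1 − p)D to cDCs. Measure p in every mouse, since a fixed value could hide a supplier difference.
6. Confirm that monocytes and CD115− cDCs are essentially RELMα-negative, using CD115+ CD11c− cells as the positive control. Treat Ly6C+ cells in the RELMα− double-positive gate as probably monocyte-derived.

Her existing files lack RELMα, so they support only a range, obtained by assigning D wholly to each lineage in turn. The same fallback applies if the new stain separates poorly.

The table should also note that this split rests on small chimera experiments in resting mice, and that the cDC gate may not be pure. Use after any treatment would need fresh validation, ideally by testing CCR2 or Flt3L dependence.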